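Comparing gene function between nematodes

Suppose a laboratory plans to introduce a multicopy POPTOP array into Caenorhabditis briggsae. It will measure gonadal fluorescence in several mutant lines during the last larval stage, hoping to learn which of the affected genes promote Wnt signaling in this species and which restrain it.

Sorting these lines by brightness could reverse the answer. In the C. elegans L4 somatic gonad, warmed temperature-sensitive mutants of the activator LIT-1 can show double or triple the normal POPTOP signal. Laboratories differ in their findings, so another species needs its own check. Reduce LIT-1 function, with a conditional mutant if available, and image the intended tissue beside controls of identical stage and temperature history. Then examine POP-1 localization and cell fate in each line. Until those agree, describe a mutation only as raising or lowering the reporter.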